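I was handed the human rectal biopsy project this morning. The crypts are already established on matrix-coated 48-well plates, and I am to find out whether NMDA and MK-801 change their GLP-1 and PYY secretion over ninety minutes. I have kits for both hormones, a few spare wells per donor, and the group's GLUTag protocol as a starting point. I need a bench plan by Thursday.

My instinct is to drop Mg²⁺, since it plugs the channel at rest. But attached crypts can peel away fast without it, probably because calcium is a poor stand-in at their integrins. That GLUTag cells manage tells me nothing about these biopsies. I will calculate 100 × supernatant / (supernatant + lysate) from hormone amounts, so losing half the lysate would look like nearly doubled secretion.

Magnesium therefore stays in all my washes, and in stimulations unless I can justify less. I will make, in mM, 138 NaCl, 4.5 KCl, 4.2 NaHCO₃, 1.2 NaH₂PO₄, 2.6 CaCl₂, 1.2 MgCl₂ and 10 HEPES at pH 7.4, plus 1 mM glucose, 0.1% fatty-acid-free BSA and 10 µM glycine.

I am relying on one lab's qualitative observation, with unvalidated workarounds, so the spare wells come first. They get the full handling and ninety minutes at 1.2, 0.6, 0.3 or 0.1 mM. I will count marked fields beforehand and afterwards, assay LDH, and check basal and forskolin/IBMX-driven release. I will take the lowest level that performs like 1.2 mM.

How much block remains? Borrowing from neurons, the unblocked share is 1 / (1 + [Mg²⁺] × exp(−0.062V) / 3.57), with mM and mV. At −60 mV I get roughly 7% for 1.2 mM and 22% for 0.3 mM. I cannot read a flat result as absence of receptors.

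Should every reduction fail, I can raise KCl a little, with equal-KCl controls for its own secretory effect. Magnesium-free GLUTag work is another fallback once I confirm subunits and hormone, though it would serve poorly for PYY.

MK-801 goes in by itself and alongside NMDA plus glycine. It might increase release, depending on glycine, so I will pilot 10 and 300 µM. Knocking down GluN1 would test specificity.

On each run I will recheck attachment, spin floating cells out of the supernatants, and doubt any rise that comes with bare patches or reduced total hormone.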